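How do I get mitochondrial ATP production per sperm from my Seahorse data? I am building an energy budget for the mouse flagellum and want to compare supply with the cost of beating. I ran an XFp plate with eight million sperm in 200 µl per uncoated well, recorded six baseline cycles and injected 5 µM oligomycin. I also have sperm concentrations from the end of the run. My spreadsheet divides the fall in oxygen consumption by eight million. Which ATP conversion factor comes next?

Fix the denominator first, because it makes your ATP supply about 100 times too low. The XFp measures inside a temporary 2 µl chamber. Swimming sperm are spread through all 200 µl, so only around 80,000 produce your signal.

1. Inspect the raw oxygen traces. Your density is appropriate, since mixing normally replaces the oxygen consumed in each reading, but confirm full rebound and a level baseline. If recovery falls short, repeat with longer mixing or fewer cells.
2. Discard the first two cycles, which tend to be unsteady, and average cycles three to six.
3. Subtract the rate after oligomycin to get ATP-linked oxygen consumption.
4. Divide by (post-run sperm per µl × 2 µl), using each well's own count.
5. Multiply by two oxygen atoms per molecule and by an assumed P/O ratio, commonly about 2.75.

Together, these give pmol ATP per minute per sperm = ATP-linked rate in pmol O₂/min × 5.5 / (sperm per µl × 2 µl). This leaves out glycolytic ATP.

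For replicates, keep the wells uncoated, since you are modeling free swimming. Using wide-bore tips, load 80 µl at 100 × 10⁶/ml into six wells. Spin at 1,300 × g for one minute in each orientation, remove the supernatant and resuspend in 200 µl of modified Tyrode's medium at pH 7.4 and 37°C, with NaCl substituted for HEPES and bicarbonate. Fill two blanks with medium. Equilibrate for 12 minutes, then mix for two, wait for one and measure for three per cycle. Finish by mixing each well and counting 10 µl.

Settling would make your supply look too generous, because the calculation assumes even dispersion. The load also rests on one mouse strain, so check that a somewhat lower load gives you a similar per-sperm rate.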